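Biochemists tend to assume that an enzyme which handles its usual target properly is behaving naturally. Yet a kinase bearing the purification tag GST can pass that test while modifying a protein that the untagged enzyme leaves alone. The reason is unsettled.

Geneticists can be fooled in the opposite direction. A gene cut short may yield a fragment that apparently still does its job, but adding a small detection tag silences it, possibly by changing its shape, binding or location.

Either way, the tagged object's behaviour gets attributed to the original.

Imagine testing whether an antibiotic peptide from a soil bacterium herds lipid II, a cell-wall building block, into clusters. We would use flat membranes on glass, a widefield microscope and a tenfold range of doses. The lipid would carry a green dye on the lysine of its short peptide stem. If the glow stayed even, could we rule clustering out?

Once more, we would be observing a substitute whose extra cargo may alter what it touches. The lipid is our fragment and the dye our tag, so an active antibiotic might look idle.

For this peptide, that is only a suspicion. But the lysine label does hide clustering by one stem-gripping fungal antibiotic, probably by interfering with it, although the lysine's side chain looks dispensable. Unless experiments in membranes show that the stem is ignored, put the dye at the far end of the lipid's oily tail and look again. Then dispense with dye: use an atomic force microscope to feel for assemblies on membranes with 1 mol% natural lipid II, and on membranes with none.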